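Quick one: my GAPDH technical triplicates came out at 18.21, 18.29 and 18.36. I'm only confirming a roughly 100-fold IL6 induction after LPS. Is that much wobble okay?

Yes, that's fine. Your triplicates have a standard deviation of about 0.08 cycles, comfortably inside the usual limit of 0.2. The full 0.15-cycle spread amounts to about 11%, whereas a 100-fold induction is a shift of about 6.6 cycles.

Use the mean of 18.29 and carry on, provided GAPDH is similar with and without LPS. If untreated IL6 comes up near cycle 35, report the fold change as approximate, since that baseline will be noisy.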